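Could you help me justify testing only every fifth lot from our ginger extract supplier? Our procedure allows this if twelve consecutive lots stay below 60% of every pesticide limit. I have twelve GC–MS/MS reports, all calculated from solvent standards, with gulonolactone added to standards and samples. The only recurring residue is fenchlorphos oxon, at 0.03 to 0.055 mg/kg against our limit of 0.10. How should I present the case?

First establish that the margin exists. Although oxons are expected to read high, fenchlorphos oxon and paraoxon-methyl can come out at about half their real concentration with this calibration. Gulonolactone may itself cause the loss when combined with herbal matrix. Provisionally doubled, your range becomes 0.06–0.11 mg/kg, which would disqualify the supplier from reduced testing. Keep testing every lot, and hold those reading above roughly 0.05.

That factor rests on little evidence, so measure your own bias. At levels bracketing your thresholds, run triplicate solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C), with and without protectant, subtracting unspiked responses. Low B/A implicates the measurement, while low C/B implicates preparation. You need C/A of 70–120% and RSD no greater than 20%.

If the oxon fails, try standard addition, matrix-matched standards or a separate injection without protectant, which other analytes may still need. Confirm the fix with an independent spike at the limit, reanalyse the twelve retained samples, and base your case on those values.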